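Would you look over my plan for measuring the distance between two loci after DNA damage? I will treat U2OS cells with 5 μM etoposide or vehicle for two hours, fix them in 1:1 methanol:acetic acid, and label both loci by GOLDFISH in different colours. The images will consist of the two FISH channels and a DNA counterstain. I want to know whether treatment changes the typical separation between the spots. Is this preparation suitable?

The usual approach is to fix directly in methanol:acetic acid, and its weakness appears when histone immunostaining follows. In U2OS cells, most γH2AX foci are then lost, in all likelihood because histones wash out, and 53BP1 foci become fewer and dimmer. Results vary across labs, so people who need those markers should check both orders against methanol alone and, by default, finish their antibodies before the acid.

Your images contain only FISH signals and a DNA stain. You are using etoposide, but you are not detecting its damage with an antibody, so there is no protein staining to protect. Your preparation is suitable.

1. Grow the treated and vehicle cells at similar density, and give the two-hour treatments side by side so that handling is matched.
2. Fix in fresh, ice-cold 1:1 methanol:glacial acetic acid for 20 minutes at −20°C. This supplies the fixation that GOLDFISH requires.
3. Wash three times in PBS, then carry out your normal GOLDFISH labelling and counterstain. Include a coverslip without guide RNAs to show the background.
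4. Collect z-stacks with the same settings for both conditions. Image multicolour beads as well, so that you can correct the offset between channels, which would otherwise distort short distances.
5. Set spot detection thresholds on fully processed coverslips, and apply them to both groups.
6. Locate the centre of each spot in three dimensions. U2OS nuclei can carry extra copies of a locus, so decide on a pairing rule beforehand and use it throughout.
7. Repeat with independent cultures, and compare the median separation per culture between etoposide and vehicle.

An overnight antibody step would add nothing to this measurement. Go ahead with the acid fixation at the start, as you planned.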